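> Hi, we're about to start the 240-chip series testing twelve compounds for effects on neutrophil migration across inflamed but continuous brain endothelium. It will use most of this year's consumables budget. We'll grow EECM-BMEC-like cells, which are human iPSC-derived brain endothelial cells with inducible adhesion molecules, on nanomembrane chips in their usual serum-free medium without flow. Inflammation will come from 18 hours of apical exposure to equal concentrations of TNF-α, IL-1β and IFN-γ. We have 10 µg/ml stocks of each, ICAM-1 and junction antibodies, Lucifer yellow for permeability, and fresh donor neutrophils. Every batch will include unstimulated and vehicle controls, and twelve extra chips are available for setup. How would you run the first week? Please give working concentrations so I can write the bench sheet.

The conventional starting point is 10 ng/ml of each cytokine, a convenient thousandfold dilution. It assumes that these cells remain continuous at a dose commonly used on other endothelia, which has not been measured here.

That assumption could plausibly fail. TNF-α and IFN-γ act synergistically on junction loss and cell death, IL-1β adds to the signalling, and these cultures lack the survival support of serum and flow. Neutrophils would then cross bare patches, while unstimulated controls looked perfect. The opposite danger, too little activation at low doses, seems smaller. According to limited experimental evidence on EECM-BMEC-like cells, their adhesion molecules respond to cytokines at or below 1 ng/ml. Overdosing is therefore the likelier error, although its threshold is uncertain, and the setup chips are best spent in the picogram range.

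On day one, seed all twelve chips and allow the usual maturation, assumed here to finish on day six. Assign three each to vehicle, 10, 100 and 1,000 pg/ml of each cytokine.

On day six, add 2 µl of each stock to 1,994 µl of medium containing carrier protein, giving 10 ng/ml each. Three serial transfers of 100 µl into 900 µl give the working concentrations. Replace the apical medium with these for 18 hours.

On day seven, measure Lucifer yellow permeability on every chip. Fix two per dose for ICAM-1 and junction staining, inspecting the whole membrane window for gaps. Wash the third and run neutrophils from one donor under the intended assay conditions. Keeping these separate prevents neutrophil damage from being mistaken for cytokine damage.

Select the lowest dose giving clear ICAM-1 induction and enough migration for inhibition to be measurable, with unbroken junctions. A modest permeability rise is acceptable, but cell loss disqualifies a dose however strong the migration.

The bench sheet should provisionally read 100 pg/ml of each cytokine, with a real possibility that 10 pg/ml proves better. The 240 chips should wait until day seven has settled that entry.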